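Read hastily, an RNA sequencing map can misplace a cut by two nucleotides. In Bacillus subtilis lacking RNase J1, a method that captures only monophosphate ends overlooks cuts leaving a hydroxyl. Trimming in the cell then exposes a capturable end downstream, which is mistaken for the original.

When a test misses the true form, whatever it can see takes the credit.

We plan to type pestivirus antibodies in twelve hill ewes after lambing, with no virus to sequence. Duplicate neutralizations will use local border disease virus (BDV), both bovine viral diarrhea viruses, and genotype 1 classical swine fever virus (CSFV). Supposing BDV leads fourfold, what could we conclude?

The lone CSFV strain, like the capture chemistry, detects only some forms. BDV could be the downstream peak, a real signal suggesting the wrong identity, so we could call it only the closest virus tested.

Genotype 1 cannot speak for all CSFV. Limited evidence shows that antibodies to a CSFV-related ovine pestivirus generally favor BDV over genotype 1, yet favor genotype 2 over both.

1. Include two genotype 2 strains in the first round, and the ovine virus if obtainable.
2. Titrate to endpoint and compare each species' highest titer.
3. Report probable BDV only if its fourfold lead survives.
4. Refer a fourfold genotype 2 lead to the veterinary authority to exclude swine fever.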